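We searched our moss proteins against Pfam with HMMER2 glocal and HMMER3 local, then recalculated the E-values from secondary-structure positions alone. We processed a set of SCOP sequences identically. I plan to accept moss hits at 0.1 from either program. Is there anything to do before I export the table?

Yes, give each program its own cutoff. Wrong-superfamily hits tend to look more convincing under HMMER3 after such rescoring, and 0.1 is too permissive for either. In your SCOP results, collect hits to models outside the query's superfamily. Sort them by rescored E-value within each program, and take the value that admits your target fraction, say 1%. Expect HMMER3's cutoff to be around a hundredfold to a thousandfold stricter. That is only a rough guide, so reserve some superfamilies to test both cutoffs before filtering the moss hits.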